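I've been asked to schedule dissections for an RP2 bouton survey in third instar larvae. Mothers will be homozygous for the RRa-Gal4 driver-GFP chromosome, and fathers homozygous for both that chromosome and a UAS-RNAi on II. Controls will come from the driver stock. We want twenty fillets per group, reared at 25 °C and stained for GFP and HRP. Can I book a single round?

My numbers depend on a driver reaching a particular subtype. If a tool skips that subtype, extra samples won't recover its contribution. That can happen with this driver: a single copy may show only aCC, on muscle 1, in late larvae, whereas two also show RP2, on muscles 2, 9 and 10. Labs disagree about it, so an outcross would need checking before I booked anything.

But the trouble needs larvae with one copy, and these parents can't produce any. Each passes on the driver, so every experimental larva has two copies plus the RNAi. The controls have two as well.

I'll book one round, with the usual spares for torn fillets, and count boutons on the GFP-labelled RP2 terminals as planned.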